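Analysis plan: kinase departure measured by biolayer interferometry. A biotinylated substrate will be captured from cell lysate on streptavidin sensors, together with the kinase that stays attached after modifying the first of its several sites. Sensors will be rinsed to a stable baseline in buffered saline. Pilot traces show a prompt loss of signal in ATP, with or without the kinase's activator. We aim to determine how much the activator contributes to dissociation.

The primary comparison will use sensors reloaded with ADP. A long baseline rinse can remove the ADP left by catalysis without separating the proteins. ATP then fills a vacant pocket, skipping the slow exchange that the activator may control, so matching pilot traces cannot show that it is dispensable.

Sensors will sit in 10 µM ADP with 10 mM MgCl₂, for a period extended until ATP-only dissociation slows no further. Paired sensors will receive magnesium buffer alone. With no intervening rinse, each will move into buffer, 100 µM ATP, activator, or both. All wells for loaded sensors will retain 10 µM ADP, keeping competition with ATP equal, and we will titrate that ratio beforehand.

After reference subtraction, the kinase contribution to the signal will be scaled to time zero and fitted to F(t) = P + (1 − P)exp(−kt), giving release rate constant k and resistant fraction P. Regulation will be supported if loading suppresses release and the activator restores it. Sensor traces give only indirect evidence of occupancy, so any exchange mechanism will require direct measurement of ADP dissociation.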